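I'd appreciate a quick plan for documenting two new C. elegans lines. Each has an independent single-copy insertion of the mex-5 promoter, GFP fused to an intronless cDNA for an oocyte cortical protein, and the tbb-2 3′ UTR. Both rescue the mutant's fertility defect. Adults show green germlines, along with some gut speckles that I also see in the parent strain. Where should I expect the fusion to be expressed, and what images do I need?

Expect it in the germline, including the oocytes, and predict the details from the promoter and UTR in the usual way.

That reasoning can miss a tissue when a construct keeps a gene's native introns. These may contain enhancers, such as sites for intestinal GATA factors, so a germline promoter driving genomic DNA can also give gut expression. Your coding region is an intronless cDNA, so that cause is absent. There is no intron scan to run and no reason to rebuild.

First, confirm that the inserted DNA matches your map. Write down the expected pattern, which is germline transcription from the mex-5 promoter with little further restriction from the broadly permissive tbb-2 UTR. The protein's own stability and targeting will influence where it accumulates.

Second, grow both lines and the untagged parent together and mount adults of the same age. Keep the illumination, detector settings and mounting conditions the same for all three.

Third, take unsaturated images of the gonad to record the cortical pattern. Add whole-animal views with a longer exposure. This is routine for any new line, since even cDNA constructs can be misexpressed for other reasons.

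Fourth, measure intestinal intensity, subtract the mean of the untagged animals, and compare what remains with the spread among those controls. Speckles shared with the parent are what you expect from autofluorescent gut granules. If the remainder lies within that spread, record them as background. Only a reproducible excess specific to the GFP channel would call for a closer look at the promoter, UTR or insertion site.

Finally, check that the two lines agree. If they do, and the other tissues resemble the controls, report germline expression with no detectable signal elsewhere under your imaging conditions. Report the restored fertility alongside it as evidence that the fusion protein works.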